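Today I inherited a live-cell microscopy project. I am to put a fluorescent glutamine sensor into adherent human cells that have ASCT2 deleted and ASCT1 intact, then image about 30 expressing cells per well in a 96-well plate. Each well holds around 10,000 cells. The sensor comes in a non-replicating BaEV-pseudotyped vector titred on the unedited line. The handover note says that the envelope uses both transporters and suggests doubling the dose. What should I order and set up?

I should order the sensor with a VSV-G envelope, since I only need to deliver the gene and that envelope does not depend on ASCT2.

The note treats the two receptors as equivalent. In fact, the unedited line takes up BaEV particles mainly through ASCT2, and relying on human ASCT1 can cut the effective titre by three orders of magnitude. Doubling the dose hardly touches that gap. At one positive in a thousand, a whole well would contain only ten usable cells. Seeing the envelope fuse these cells would not reassure me, because fusion does not predict vector entry.

If I must use the present stock, I will first image a dose series on the deletion line, with unedited cells and a line lacking both transporters as controls. I will scan enough wells to find about 100 positives, divide by the nuclei counted and subtract background. Multiplying that fraction by 10,000 gives the expected cells per well. Published evidence is thin and clones vary, so this count will settle the layout.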